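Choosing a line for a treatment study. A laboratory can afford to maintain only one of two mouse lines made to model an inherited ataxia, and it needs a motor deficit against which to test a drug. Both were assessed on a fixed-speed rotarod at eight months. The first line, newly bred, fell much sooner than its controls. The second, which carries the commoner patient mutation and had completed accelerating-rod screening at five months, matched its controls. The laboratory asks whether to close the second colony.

The decision should wait, because only the second line was measured after practice. A few accelerating sessions may teach impaired mice enough to keep up at all fixed speeds. Training the controls equally does not cancel this, since the mutants may benefit more. Closing the colony could therefore discard a useful model.

Confirm the testing history of both lines, and inspect the screening data by trial and sex for passing deficits. Then give naive eight-month-old mutants and controls from the second line the fixed-speed protocol as their first motor test. If none are available, challenge the existing mice with a rapidly reversing rod, repeating the familiar protocol at the same age to check for disease progression.

Normal performance on these checks supports choosing the first line. A deficit keeps the second in contention and argues for reserving naive animals for the drug study's endpoint.

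Masking rests on limited evidence, and its duration is uncertain; randomising littermates to training or none would test it. Meanwhile, record the second line as showing no detectable deficit after prior rotarod training, with compensation not excluded.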